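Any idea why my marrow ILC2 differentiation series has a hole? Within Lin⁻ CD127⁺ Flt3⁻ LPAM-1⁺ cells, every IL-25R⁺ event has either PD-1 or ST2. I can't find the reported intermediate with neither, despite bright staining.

My best guess is your LPAM-1 gate. LPAM-1 is high on ILC progenitors, falls as IL-25R appears and stays low while PD-1 is lost, so few of these intermediates land in a positive gate.

Reanalyse your files without it. Take Lin⁻ CD127⁺ Flt3⁻ ST2⁻ cells, plot PD-1 against IL-25R and look for PD-1⁻ IL-25R⁺ events, then check that they are lower for LPAM-1 than the PD-1⁺ IL-25R⁻ progenitors. If you have IL-18Rα, select positive cells too, since it persists until after ST2 appears. Keep ST2 for excluding ILC2s, as a few lack CD25.

If the hole remains, plot PD-1 against ST2 for the IL-25R⁺ cells, without quadrants, concatenating mice from the same run. A bridge through cells low for both suggests that bright reagents are putting the intermediate inside your positive gates. Compare plots, fluorochromes and gate positions with the scheme you're following.

Bright IL-25R can also spill or spread into either channel, so inspect the IL-25R⁺ cells in your PD-1 and ST2 FMOs. If they cross your thresholds, correct the compensation and reset the gates, or move the offending marker to another laser.

Next, gate all live IL-25R⁺ PD-1⁻ ST2⁻ cells and see where they fall for lineage, CD127 and Flt3. A cluster just outside a boundary means that gate needs relaxing. Compare lineage cocktails too, particularly if you deplete magnetically, since backgating can't recover those cells.

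Finally, you may have too few events, because ST2⁺ cells dominate the IL-25R⁺ gate. Seeing none among 100 IL-25R⁺ cells is still compatible with a frequency of about 3%, whereas none among 3,000 puts it below about 0.1%. For the next run, pool legs and pelvises from two or three mice of the age, sex and treatment your scheme specifies, and acquire everything.

Add PLZF, GATA3 and Bcl11b to that run. Transitional cells should have Bcl11b, little PLZF and slightly less GATA3 than the PD-1⁺ stages. The gate alone doesn't prove commitment, so check that they lack T-bet and RORγt, and sort unfixed ones onto OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml), expecting mostly CD25⁺ ICOS-high ILC2s after five days. If the order remains unclear, culture PD-1⁺ ST2⁻ cells too, and stain on days two, four and six to see which route they take.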